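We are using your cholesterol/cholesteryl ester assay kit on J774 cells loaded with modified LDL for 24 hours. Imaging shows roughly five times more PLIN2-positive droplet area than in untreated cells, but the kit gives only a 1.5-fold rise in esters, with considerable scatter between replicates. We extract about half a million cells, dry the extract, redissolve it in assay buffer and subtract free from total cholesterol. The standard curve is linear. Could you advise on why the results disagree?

The scatter suggests that esters are being lost at the redissolving step, as they dissolve poorly in aqueous buffer. Try dissolving the dried extract in a little isopropanol with 10% Triton X-100, then dilute into buffer, vortex thoroughly and match the solvent in your standards.

Subtraction also magnifies error when free cholesterol dominates. Use one to two million cells, keep both readings within the curve and normalise to protein.

To check recovery, carry a cholesteryl oleate spike through the extraction and also assay it directly. Low recovery only after extraction indicates handling losses, while low readings in both suggest incomplete hydrolysis, which a free cholesterol curve won't reveal.

If recovery is good, the difference may be real. PLIN2 also coats triglyceride droplets, and oxidised LDL yields much less ester than acetylated LDL. Measure triglyceride and include 50 µg/mL acetylated LDL as a positive control. If your LDL impairs lysosomal processing, PLIN2 might also ring endolysosomal deposits and inflate droplet area. This is uncertain in J774 cells, so check for LAMP-2 rings around them.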